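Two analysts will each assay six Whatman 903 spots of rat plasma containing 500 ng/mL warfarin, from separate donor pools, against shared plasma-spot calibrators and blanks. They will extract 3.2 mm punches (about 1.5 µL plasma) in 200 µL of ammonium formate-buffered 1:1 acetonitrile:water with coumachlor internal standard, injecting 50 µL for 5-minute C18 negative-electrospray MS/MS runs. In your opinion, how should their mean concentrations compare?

Each punch holds about 0.75 ng of warfarin, giving roughly 3.75 ng/mL in the extract and 0.19 ng on column at full recovery. That is a comfortable amount for negative-electrospray MS/MS, so detector noise should contribute little to any difference.

The more interesting possibility is that salts, phospholipids or card extractables elute with warfarin and alter its ionization. The card is the same for samples and calibrators, so its contribution is calibrated out. Only a difference between the donor pools could separate the means, and it would have to shift warfarin relative to coumachlor by roughly 15% to matter. That is unlikely here. The plasma is diluted about 130-fold, each injection contains less than 0.4 µL of plasma equivalent, and salts elute ahead of warfarin on C18. Coumachlor is also a close structural analogue that should experience much the same residual suppression.

The pools could also spread differently on the paper, changing the volume in a punch, which an internal standard added in the solvent cannot correct. However, plasma lacks the haematocrit variation that troubles whole-blood spots, and normal rat pools have similar viscosities. With matched spotting volumes and central punches, the difference should be only a few percent.

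The two means should therefore agree closely, both near 500 ng/mL and probably within about 10% of each other as a rough estimate. Any small gap would most likely reflect ordinary spiking, punching and pipetting variation.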